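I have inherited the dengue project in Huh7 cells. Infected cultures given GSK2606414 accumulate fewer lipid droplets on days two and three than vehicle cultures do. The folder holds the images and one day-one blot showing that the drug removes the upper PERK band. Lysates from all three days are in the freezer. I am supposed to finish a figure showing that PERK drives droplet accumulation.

My claim concerns days two and three, so I need to know what the drug was doing then. In Zika-infected A549 cells it can partly reduce IRE1α phosphorylation on those days despite looking selective on day one. That evidence is narrow, and I will have to measure the direction and timing in Huh7 myself.

I will blot PERK, phospho-IRE1α, total IRE1α and actin for every day, covering mock and infected cultures with and without drug, plus a matching tunicamycin pair. Could XBP1 splicing save me the work? It can fade while IRE1α stays phosphorylated, so a late blank would settle nothing.

Taking R as phosphorylated over total IRE1α, I will calculate daily percent inhibition as 100 × (1 − R with drug / R with vehicle). I need three independent experiments for a paired test on log ratios, and a separate look at the totals.

If IRE1α responds, I will titrate against both sensors without counting on a selective dose. Failing one, the figure must report both effects, and the droplet claim will need PERK knockdown.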